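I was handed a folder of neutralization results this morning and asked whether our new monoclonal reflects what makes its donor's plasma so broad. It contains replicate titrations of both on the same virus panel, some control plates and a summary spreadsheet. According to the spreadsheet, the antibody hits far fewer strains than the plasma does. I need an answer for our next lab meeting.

Before I call this antibody narrow, I need to see what the spreadsheet counts as a miss. If it uses IC50, a flat baseline and a convincing curve that stops at 40% look identical. Extra antibody would not rescue the second curve, and I could dismiss the right specificity.

So I'll refit with the plateau T free, along with midpoint m and slope h. If the curves approach full inhibition, IC50 stays. If several stall around half or lower, I'll use absolute IC20 = m × [20/(T − 20)]^(1/h) everywhere, accepting only repeatable, dose-dependent crossings within our concentration range.

Can I trust 20%? The evidence for that cutoff is thin, so our controls must justify it. The irrelevant antibody should never cross, and weak antibodies shouldn't turn broad. Only control noise would justify raising it.

Next I'll check overlap with plasma and calculate Spearman's correlation against ID50, tying resistant strains as weakest. If it's strongly negative, I'll request epitope-mutant confirmation. My slide should also show maximum inhibition, because wherever this antibody stops below half, it cannot supply the plasma ID50 alone.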